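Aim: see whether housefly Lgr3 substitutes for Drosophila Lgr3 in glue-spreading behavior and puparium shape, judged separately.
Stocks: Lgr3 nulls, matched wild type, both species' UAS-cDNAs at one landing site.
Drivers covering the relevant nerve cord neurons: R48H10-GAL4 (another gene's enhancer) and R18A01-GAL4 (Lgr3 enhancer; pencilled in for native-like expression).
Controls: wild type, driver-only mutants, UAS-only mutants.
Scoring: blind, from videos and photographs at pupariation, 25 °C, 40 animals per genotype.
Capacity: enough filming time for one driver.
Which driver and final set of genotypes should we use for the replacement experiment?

A larva in this experiment carries its driver throughout development, long before it reaches the camera. At pupariation, its nerve cord must receive the Lgr3 signal, coordinate the contractions that shape the puparium, and then run the glue-spreading movements. Both drivers cover the relevant neurons, so what does native-like expression add? It adds rather little when two proteins are being compared in the same cells.

What might it cost? R18A01 introduces an extra copy of Lgr3 regulatory DNA into the very circuit being tested. Its activity could change when the receptor is absent, or it could compete for factors those neurons need. These are risks rather than established faults, but an enhancer from another gene is less directly exposed to them.

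Either driver could also disturb the animal through GAL4 itself, its insertion or its genetic background. Suppose the larva contracts normally but cannot spread glue for that reason. Would the controls reveal it? The driver-only mutant is already expected to fail, and the wild type carries no driver. Both cDNAs would appear to rescue shape alone, and the filming time would be gone with the behavioral question unanswered. Only the driver in an animal with working Lgr3 exposes that problem directly, and a few such animals can be watched by eye beforehand.

The shared landing site removes position differences between the cDNAs, UAS-only mutants reveal leaky rescue, and blind scoring protects both readouts. The Drosophila cDNA shows how much rescue the driver can deliver, so a housefly failure counts only for a trait that the Drosophila version restores.

On balance, use R48H10-GAL4, first watching it in the wild-type background. If glue spreading and shape are normal, proceed, and if either is disturbed, switch to R18A01 provided it passes the same test. Film seven genotypes at 40 animals each: wild type, the driver in wild type, the driver-only null, both UAS-only nulls, and nulls with the driver expressing either Drosophila or housefly Lgr3.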